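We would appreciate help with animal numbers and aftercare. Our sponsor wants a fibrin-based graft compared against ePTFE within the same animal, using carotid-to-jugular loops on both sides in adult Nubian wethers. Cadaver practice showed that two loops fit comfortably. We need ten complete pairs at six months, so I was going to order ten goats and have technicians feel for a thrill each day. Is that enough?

First ask the sponsor to accept one loop per goat, with material and side randomized and numbers recalculated. Both materials can stenose the jugular, and with neither vein spared, brain edema can develop in roughly four weeks. A thrill cannot tell you that the head is draining adequately.

If two loops remain unavoidable, use this plan.

1. Settle neurological humane endpoints with your veterinarian. A swollen head, dullness, head pressing, ataxia, blindness or seizures requires emergency attention.
2. Operate on a small cohort, and watch it past the first month before continuing. Experience elsewhere is limited and mixed, so this is your check on the risk.
3. Budget n/(1 − p) animals for n pairs. With a provisional loss fraction p of one third, ten pairs require fifteen goats. Revise p as you go.
4. Image the loops and both outflows weekly. Bilateral narrowing means prompt veterinary assessment and closer checks, even in a lively wether.
5. After early deaths, examine the brain and venous anastomoses. Keep those grafts in the patency calculation, because survivors alone will flatter it.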